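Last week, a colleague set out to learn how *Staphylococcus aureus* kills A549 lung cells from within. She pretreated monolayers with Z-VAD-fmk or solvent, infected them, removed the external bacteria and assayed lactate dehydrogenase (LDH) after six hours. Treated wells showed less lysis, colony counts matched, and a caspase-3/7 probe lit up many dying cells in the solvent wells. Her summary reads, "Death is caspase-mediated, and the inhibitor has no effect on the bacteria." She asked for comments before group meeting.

Neither half of the summary follows yet. Z-VAD-fmk inhibits the bacterial cysteine protease staphopain A, which itself drives an apoptosis-like death in epithelial cells. Her counts show only that bacterial numbers were unchanged, as they would be if this enzyme were blocked. The probe is also inconclusive, because caspases become active late in staphopain-driven death.

The possible error is large. Without staphopain A, one should expect to lose most of the six-hour LDH signal, so incomplete inhibition could give a convincing rescue.

She should first verify that her strain secretes the protease. She should then run a dilution series of the drug, covering her dose, against purified staphopain A and a fluorogenic substrate. Solvent gives full activity, wells without enzyme give background, and E-64 serves as the inhibition control.

The central experiment is to repeat both treatments with wild-type bacteria, a staphopain A mutant and the complemented mutant. Protease added to the medium cannot replace these infections, as the killing needs bacteria in the cytosol. After deducting the matching uninfected readings, she should calculate protection as 1 − (drug LDH / solvent LDH). Sampling must continue until the slower mutant produces clear lysis, which may take around ten hours.

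If the drug rescues mutant-infected cells, it has another target, although that could be a cathepsin or calpain as well as a caspase. If rescue requires staphopain A, both direct inhibition and downstream caspases remain possible. Either way, she needs to test caspase knockouts and record by time-lapse whether the probe signal comes before membrane rupture.

Her hypothesis may still be partly right, since the evidence for cross-inhibition comes from purified enzyme and its importance in cells is unmeasured. At group meeting, she should give the percentage reduction at six hours and say that it could reflect inhibition of caspases, staphopain A or both.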